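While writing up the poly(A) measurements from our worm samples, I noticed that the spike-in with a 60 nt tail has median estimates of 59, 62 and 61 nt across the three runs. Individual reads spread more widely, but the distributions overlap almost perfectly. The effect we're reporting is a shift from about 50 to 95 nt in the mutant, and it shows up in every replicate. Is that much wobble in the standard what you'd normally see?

Yes, that's normal, and medians of 59, 62 and 61 nt for a 60 nt standard are very good agreement. Individual reads always spread more widely because single-molecule tail estimates are noisy. A 3 nt range between runs is tiny beside a 45 nt shift seen in every replicate.

Go ahead with the write-up, and quote the three spike-in medians as evidence that the measurement is accurate and reproducible.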